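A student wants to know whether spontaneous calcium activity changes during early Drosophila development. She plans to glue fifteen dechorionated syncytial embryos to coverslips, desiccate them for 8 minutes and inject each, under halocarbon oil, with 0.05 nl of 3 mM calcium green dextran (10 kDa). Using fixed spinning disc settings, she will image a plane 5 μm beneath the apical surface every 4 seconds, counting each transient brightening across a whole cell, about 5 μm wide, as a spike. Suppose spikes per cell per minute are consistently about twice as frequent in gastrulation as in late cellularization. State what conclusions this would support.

Let's start with what the camera sees. Calcium green brightness depends on free calcium, but also on how much dye lies in the optical section. We have no reference dye, and gastrulation brings more movement, so we should ask whether moving cells could supply the extra spikes.

Suppose calcium activity didn't change at all. Artifacts would then have to make up at least half the gastrulation events, each making one whole cell brighten and dim again. Our plane lies within columnar cells roughly 30 μm tall, and a 10 kDa dextran fills both cytoplasm and nucleus, so shifting a micron or two samples much the same dye. Changing a cell's shape barely changes its dye concentration. Movement at roughly several microns per minute is also only about half a micron per frame. We would see drifting outlines, gradual changes near folds and dividing cells, and focus shifts affecting many neighbors together. Those are poor mimics of a single cell flashing, and are unlikely to double the count.

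Could we instead be missing spikes at the earlier stage? Putting 0.05 nl into roughly 10 nl gives about 15 μM dye, which spreads through the syncytium and stays in the cells once they form. It may buffer calcium somewhat, but similarly at these adjacent stages. Sampling every 4 seconds misses the briefest events, so our count covers those large and long enough to detect.

We can therefore reasonably conclude that detectable spontaneous whole-cell calcium spikes are about twice as frequent per cell in gastrulation as in late cellularization, in the region imaged under these conditions. That supports a developmental change in calcium activity. It doesn't tell us the resting calcium level, where the calcium comes from, or whether the spikes help drive gastrulation.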